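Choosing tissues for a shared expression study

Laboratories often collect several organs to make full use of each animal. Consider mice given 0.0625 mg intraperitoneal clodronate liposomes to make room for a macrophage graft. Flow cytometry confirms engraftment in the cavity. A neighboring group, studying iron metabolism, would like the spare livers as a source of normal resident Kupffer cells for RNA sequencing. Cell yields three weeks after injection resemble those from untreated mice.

Establish whether the Kupffer cells are the original residents before accepting them as a reference. Gate all F4/80-high, CD11b-intermediate cells, without a TIM4 requirement, and calculate the TIM4-positive count divided by the total. Compare both the total and this fraction with untreated controls. An ordinary yield with a diminished fraction signals replacement.

Replacement should be expected here. A dose small enough to clear the cavity without obvious neutrophilia still passes through lymph into blood, destroying most Kupffer cells in about a day. Incoming monocytes develop into F4/80-positive, CLEC4F-positive cells but are slower to display TIM4. Because they can eventually express it, late samples need fate mapping or shielded chimeras to establish ancestry. Examining livers 24 hours after injection measures the initial loss directly, which is worthwhile because evidence across strains and preparations is limited.

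The grafting experiment can remain sound if it required only a vacant cavity. The expression study should obtain its reference cells from untreated animals. Spare omenta deserve similar caution, as their macrophages appear to be partly depleted.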